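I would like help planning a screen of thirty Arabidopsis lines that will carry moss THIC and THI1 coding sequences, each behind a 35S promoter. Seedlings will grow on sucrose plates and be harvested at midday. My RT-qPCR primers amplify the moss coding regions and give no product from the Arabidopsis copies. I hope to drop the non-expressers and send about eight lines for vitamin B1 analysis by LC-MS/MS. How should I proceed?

Your screen is suitable as designed. Trouble arises when Arabidopsis carries extra copies of its own THIC and THI1 and the primers count native and introduced transcripts together. Those totals can look ordinary even in seedlings rich in free thiamin. Your primers detect only the moss sequences, so nothing the host's copies do can conceal transgene expression.

1. Grow the thirty lines and wild type together, with at least three replicate plates each and randomized shelf positions. Harvest at midday, freezing material for RNA and metabolites from the same plates.

2. Extract RNA, treat it with DNase, and reverse-transcribe equal amounts. Include no-reverse-transcriptase controls, since leftover transgene DNA would also amplify.

3. Check each primer pair's efficiency with a dilution series, and confirm a single product. Run wild-type cDNA and water as negative controls.

4. Normalize each target to two stable reference genes. Wild type has no moss transcript and cannot serve as a calibrator, so express the results relative to one line with a modest, reproducible signal.

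5. Drop lines in which either transgene is undetectable. From the remainder, pick about eight with clear expression of both genes, favouring the stronger ones.

6. Quantify free thiamin, thiamin monophosphate and thiamin pyrophosphate in those lines and in wild type, since expression does not guarantee a vitamin gain. Add the three in molar units to obtain total B1.

7. Report free thiamin and total B1 separately. Free thiamin is a small part of the normal seedling pool, so a large fold change in it can mean a modest nutritional gain.

You need no additional primers to distinguish the transgenes. Go ahead with the ordinary RT-qPCR screen, and choose your final lines by their total B1.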